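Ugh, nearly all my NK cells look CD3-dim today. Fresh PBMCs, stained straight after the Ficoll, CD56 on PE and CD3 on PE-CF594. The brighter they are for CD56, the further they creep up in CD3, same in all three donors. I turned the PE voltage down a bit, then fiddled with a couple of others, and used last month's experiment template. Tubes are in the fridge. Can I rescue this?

Yes, very probably. This looks like undercompensated PE spilling into the PE-CF594 detector, which is why apparent CD3 rises with CD56 in every donor. Last month's compensation only holds at last month's voltages, and lowering PE relative to PE-CF594 leaves too little subtracted. Unless the signals went off scale, you can fix the files you already have.

Run an unstained control and fresh single stains for every colour at exactly the voltages you used for the samples, which are usually stored in the FCS files. Use beads or cells with the same antibody vials, especially for the tandem, and make sure the positives are at least as bright as your samples. Beads are easier for CD56 because bright cells are scarce. Calculate a new matrix and apply it to today's data. If you changed voltages between donors, each set of settings needs its own matrix.

The quickest check is to view the PE single stain under the old matrix, where it should show the same upward creep. With the new one, PE-positive and PE-negative populations should have matching medians in the CD3 channel, and your NK cells should sit level, well below the CD56-positive T cells.

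If the medians match but the CD56-bright cells fan out both up and down, that is spillover spreading, which compensation cannot remove. Use a biexponential display and set the gate with a CD3 fluorescence-minus-one control, if you have spare cells. Should the separation remain poor, move CD3 to something like FITC or BV421 next time.

If anything was off scale, or PE was too low to resolve CD56-dim cells, reset the voltages and rerun the tubes with the new controls. Keep them cold and dark, and run unfixed cells today if possible. Otherwise, fix in 1 to 2% formaldehyde for 15 minutes, wash and run tomorrow, treating the controls identically. In future, settle all voltages before recording compensation.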